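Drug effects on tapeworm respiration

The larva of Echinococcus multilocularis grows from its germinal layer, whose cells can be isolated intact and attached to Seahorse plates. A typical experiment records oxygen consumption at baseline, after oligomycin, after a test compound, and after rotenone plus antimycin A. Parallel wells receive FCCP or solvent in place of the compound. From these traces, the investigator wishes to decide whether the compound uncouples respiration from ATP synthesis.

The telling feature is the end of the trace, where the expected fall may be missing. Such a flat response does not establish that the mitochondria are idle, because FCCP can still accelerate respiration and depolarize them. It leaves their share of oxygen use unknown. Subtracting the final rate as non-mitochondrial would reduce basal respiration to almost nothing and destabilize every ratio built on it.

Uncoupling is instead expressed for each well as (R₂ − R₁) / R₁. Here R₁ is the last rate after oligomycin, which must stand well above cell-free background, and R₂ is the first rate after the compound. This fraction is compared with solvent and FCCP controls in at least three independent experiments. Reduced TMRE fluorescence per unit aggregate area then confirms the loss of membrane potential.

Because the evidence for insensitivity comes from a single laboratory, investigators should first test the inhibitors against vehicle, with stocks verified on mammalian cells. A clear inhibited plateau justifies conventional subtraction. Insensitivity should not be presumed in permeabilized cells, isolated mitochondria or other species.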